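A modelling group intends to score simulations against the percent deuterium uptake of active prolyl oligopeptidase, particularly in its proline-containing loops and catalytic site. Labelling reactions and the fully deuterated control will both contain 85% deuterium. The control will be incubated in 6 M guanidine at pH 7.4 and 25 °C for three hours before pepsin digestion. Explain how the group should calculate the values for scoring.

Model answer: Unequal deuterium content would distort normalisation, but here the fractions match. More important is that the standard spends hours in a potentially reactive state. An analysis sees only what survives such an interval. In hot cell extracts, for example, a carboxylase's coenzyme A-linked product can hydrolyse so quickly that it seems never to have formed.

Here the perishable material is the protease's own chain. Cuts made before pepsin is added would remove expected peptides, depriving the group of denominators for the very loops it wants to score.

On limited evidence, prolyl oligopeptidase can cleave itself even in 6 M guanidine, losing peptides with proline and alanine. Its preference for short substrates is no protection. The calculation therefore needs two controls. One receives tight-binding inhibitor before denaturant, initially a 13-fold excess for 30 minutes, with inhibition verified. The other receives solvent, since covalent inhibition can make the catalytic peptide undetectable at its usual mass. Calculate 100 × (m − m0)/(mFD − m0) from the labelled, undeuterated and fully deuterated masses. Take mFD from the inhibited control for vulnerable peptides, and from the uninhibited one for the catalytic peptide if it survives.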